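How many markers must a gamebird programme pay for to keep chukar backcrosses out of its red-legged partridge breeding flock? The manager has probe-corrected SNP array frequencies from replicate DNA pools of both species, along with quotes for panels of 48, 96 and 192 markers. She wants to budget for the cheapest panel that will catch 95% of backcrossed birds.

Size the panel using frequencies shifted toward each other. Pool frequencies come from fluorescence, where rare alleles may vanish into background. Errors also enlarge squared frequency differences on average. Fst therefore tends to rise, even in holdout pools, making small panels look sufficient.

Measure that rise by typing birds both individually and pooled. To restore missed alleles, substitute 0.025 for 0 and 0.975 for 1. Because symmetric resampling adds noise, replace each frequency f with the first Beta(kf, k(1 − f)) draw nearer the other species. Reduce k from 200 until the panel's rise is cancelled. This safeguard has only simulation support.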